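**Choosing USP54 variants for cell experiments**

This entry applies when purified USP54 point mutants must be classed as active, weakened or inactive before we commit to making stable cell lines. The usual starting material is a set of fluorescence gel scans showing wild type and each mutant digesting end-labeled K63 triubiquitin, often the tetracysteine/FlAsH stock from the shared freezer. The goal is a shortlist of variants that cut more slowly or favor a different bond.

A rate measured on labeled chains reflects the label as well as the enzyme, and FlAsH impairs USP54. A weakened mutant could therefore look dead. Normalizing to wild type is no safeguard, because variants may not be affected equally. Repeat any FlAsH measurements as follows before shortlisting.

1. **Rebuild the chain.** Use an acceptor ubiquitin ending in a short tail with one cysteine instead of its last glycine, so it can only be proximal. React 180 µM K63 diubiquitin to completion with tenfold excess acceptor, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. Cation exchange separates the product from leftover acceptor.

2. **Attach TAMRA–maleimide.** This change matters most, because it takes FlAsH out of the assay, which desalting the old stock cannot do. Allow 1.1 equivalents to react for one hour in room-temperature PBS with 1 mM TCEP.

3. **Clean up.** Add 5 mM DTT to consume remaining maleimide, then use dialysis and size exclusion to keep loose dye out of the digests.

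4. **Validate before adjusting enzyme.** Choose the concentration with unlabeled chains, since compensating on labeled ones hides interference. Run matched digests of both and stain with Coomassie. If labeling slows cleavage, undyed tagged chains will test the tail, and unlabeled chains spiked with dye will test the free fluorophore.

5. **Treat all variants alike.** Begin at 3 µM chains and 300 nM enzyme in PBS plus 5 mM DTT at room temperature. Sample at zero and across 1–60 minutes, favoring low conversion because later cuts obscure the first.

6. **Identify the bond.** Image TAMRA on 4–12% Bis-Tris gels, then stain to reveal unlabeled products. Fluorescent monomer appearing first marks proximal cleavage, as expected for wild type. Fluorescent dimer appearing first marks distal cleavage.

7. **Make the shortlist.** Fit intact fraction = exp(−k_obs·t). These rates are apparent, so compare variants only under matching conditions.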